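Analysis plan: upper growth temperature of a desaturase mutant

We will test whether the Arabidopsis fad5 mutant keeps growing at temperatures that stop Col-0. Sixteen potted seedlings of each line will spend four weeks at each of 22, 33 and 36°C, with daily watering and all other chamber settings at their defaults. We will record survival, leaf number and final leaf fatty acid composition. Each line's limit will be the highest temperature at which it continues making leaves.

Both hot treatments must override the defaults and hold at least 80% relative humidity throughout, verified by a logger at rosette height. Humid air permits vegetative growth at 36°C. Near 60%, even watered plants may stall or die, probably because leaves lose water faster than roots replace it, so limits could read about 4°C too low.

No failure in drier air will be scored as a genotype's limit. We will first repeat that temperature at higher humidity. Because the 80% minimum rests on limited experience, we will pilot it with Col-0.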